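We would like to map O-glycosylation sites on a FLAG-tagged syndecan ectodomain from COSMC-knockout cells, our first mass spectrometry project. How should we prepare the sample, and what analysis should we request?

Purify the ectodomain, remove its glycosaminoglycan chains, and request LC-MS/MS with HCD-triggered EThcD. HCD identifies glycopeptides, while EThcD keeps the sugars attached so you can locate them. Confirm that the facility offers it first.

Aim for 10 to 20 µg from serum-free medium. Capture on anti-FLAG resin, wash without detergent, elute with 0.1 M glycine at pH 3.5, and neutralize immediately. Treat with heparinases I, II and III plus chondroitinase ABC, then neuraminidase to convert sialyl-Tn to Tn (a single GalNAc). Add PNGase F if there are potential N-glycosylation sites. On a gel, the smear should tighten.

Have the facility reduce, alkylate and digest separate portions with trypsin and with trypsin plus Glu-C. You won't need enrichment. If dense regions remain uncovered, try the protease IMPa. Avoid OpeRATOR, which works poorly on Tn.

Supply your tagged sequence and ask for triggering on the 204.087 ion, with a semi-specific search in O-Pair or Byonic allowing several HexNAc additions (203.079 Da) on serine and threonine. Allow core 1 (Hex1HexNAc1, 365.132 Da) too, since COSMC is only the synthase's chaperone and a little activity can remain. Your cells may have none, so check any matches for the 366.140 ion and EThcD support. Mention that the lyases leave linker stubs, which need their own search masses.

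Request sequence coverage, localization scores and annotated spectra, and pilot one sample first. With HCD alone, you can count sugars per peptide but will rarely place them confidently.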